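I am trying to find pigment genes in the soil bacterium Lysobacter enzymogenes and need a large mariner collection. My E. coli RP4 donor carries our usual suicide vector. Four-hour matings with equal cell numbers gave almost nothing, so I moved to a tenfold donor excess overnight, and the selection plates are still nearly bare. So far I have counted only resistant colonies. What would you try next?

I would first add RP4 trbK to the transferred DNA, with a promoter and ribosome-binding site active in Lysobacter. Ordinary vectors omit this entry-exclusion gene, so extra donors can kill recipients by mating with them over and over.

Put it between the transposon ends. It will persist and may influence fitness or subsequent matings, so compare the unproven backbone position if neutrality matters. Eliminate CRISPR targets and remove or methylate recognised restriction sites, because destroyed DNA cannot protect anything.

Test the old and new vectors in triplicate at 1:1 and 10:1, with identical recipient inputs and a control lacking donors. Lysobacter may need prolonged contact, so start with 18 hours throughout.

After counterselecting donors, count all recipients as well as resistant ones. Survival is the total recipient count divided by the control count. Poor survival at 10:1 that improves with trbK points to mating-induced death. Select whichever condition produces the most mutants per mating, reducing donors or duration if losses continue. Finally, adjust transposase expression and sequence the pool to count independent insertions.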